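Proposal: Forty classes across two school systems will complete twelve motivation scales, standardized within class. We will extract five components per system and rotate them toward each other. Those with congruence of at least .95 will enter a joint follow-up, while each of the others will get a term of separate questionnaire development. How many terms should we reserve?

Review: The obvious concern is that one system's pupils may give higher ratings overall, but standardizing within class removes that. My concern is that the schedule depends on two separately estimated patterns nearly coinciding. Estimates made apart carry different errors, and their axes can mix general and local structure differently, so they disagree even about what is truly the same. Here a dimension common to both systems could score .89 and trigger a needless term of development. Your rule will tend to overbook.

Exactly shared components often fail the .95 requirement, even when rotated for maximal congruence, so base the calendar on a simultaneous fit of all classes. Let s of the five components be system-specific, give the rest identical loadings, and record explained variance R(s) for s from zero to five. Choose the s maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)], and inspect the curve too, because that ratio cannot pick zero or five. Book terms only for components that are costly to hold equal.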